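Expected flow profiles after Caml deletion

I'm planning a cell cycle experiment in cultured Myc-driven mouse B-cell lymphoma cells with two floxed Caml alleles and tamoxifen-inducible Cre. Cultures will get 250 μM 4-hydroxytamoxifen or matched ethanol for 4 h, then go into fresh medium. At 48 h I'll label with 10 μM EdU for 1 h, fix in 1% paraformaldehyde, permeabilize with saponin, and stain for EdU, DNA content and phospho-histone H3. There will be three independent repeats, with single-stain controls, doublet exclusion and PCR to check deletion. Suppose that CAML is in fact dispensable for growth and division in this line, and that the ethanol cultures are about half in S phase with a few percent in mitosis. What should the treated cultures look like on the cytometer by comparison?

Let's follow what the cells meet, starting with the inducer. We have 250 μM 4-hydroxytamoxifen, whereas Cre induction usually takes roughly 0.1–1 μM. This compound is also a greasy, weakly basic amphiphile that accumulates in membranes and disrupts lysosomes and mitochondria. Concentrations in the low tens of micromolar commonly kill cultured cells independently of the oestrogen receptor. We are about ten times above that, and around or beyond its solubility in medium. Serum binding is unlikely to rescue apoptosis-prone Myc lymphoma cells, and washing after four hours will not reverse the damage.

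We might also worry that activated Cre damages DNA and causes G2/M accumulation, mimicking a CAML phenotype. That can happen at ordinary doses, but it requires cells that survive long enough to arrest. Here, acute drug toxicity should overwhelm it.

What about the remaining steps? Ethanol is matched, and the healthy controls show that it is tolerated. A one-hour EdU pulse is too brief to reshape the profile much, and paraformaldehyde and saponin act equally on both arms. However, washing and gating could discard dead material and leave a tiny, misleading remnant. PCR would show only whether recombination occurred, without explaining the death.

So we should expect mostly dead cells and debris in the treated cultures, even though CAML is dispensable. We would see very few intact events, low forward scatter, substantial sub-G1 DNA, and almost no EdU or phospho-histone H3 signal, against controls that are half in S phase. We should check whether 250 nM was intended, titrate around that dose, add a fixable viability dye, and treat Cre-positive cells lacking floxed alleles alongside. At a tolerated dose, the deleted cultures should resemble the ethanol controls.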